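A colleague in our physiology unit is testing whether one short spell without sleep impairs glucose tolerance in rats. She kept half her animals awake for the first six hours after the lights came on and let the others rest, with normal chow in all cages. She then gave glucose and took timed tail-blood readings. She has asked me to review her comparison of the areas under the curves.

These curves cannot yet separate sleep loss from recent meals or an energy deficit. Mice on this schedule may eat their usual amount or over twice as much, and can lose some 5% of body weight with chow present. Results vary by laboratory and may not transfer to rats, so she needs her own measurements.

I would first record intake, less spillage, and weigh each rat at testing time on two baseline days and after treatment, using its baseline mean as the reference.

If the awake rats eat extra, she should repeat the test with intake matched or food withheld from both groups. This matters most here, because feeding alone can create an apparent difference in glucose tolerance. Heavier eating can still coexist with a deficit.

If weight declines, pair-feeding will not settle the matter. She should add rats fasted over the same interval and left to sleep, checking their sleep and weight loss. She could also supplement the deprived rats to maintain weight, with diet-matched resting controls. These controls are logical but need validating in her animals.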